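An electrophysiologist might reasonably take a brain cell with the markers and currents of a mature oligodendrocyte to be making myelin. However, cells acquire that profile before they wrap any nerve fibres, so the mature count is padded with younger ones.

Similarly, the biosensor Nb37 is treated as a readout of one signalling protein, Gs, although activating the related Gq/11 family also triggers it. Receptors using both seem to drive Gs harder than they do. Each test merges two sources under one name.

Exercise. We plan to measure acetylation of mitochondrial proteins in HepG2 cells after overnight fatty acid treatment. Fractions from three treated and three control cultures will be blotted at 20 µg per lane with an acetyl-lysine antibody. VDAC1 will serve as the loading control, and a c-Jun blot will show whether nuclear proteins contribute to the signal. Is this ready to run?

Solution. The control equates a marker with one source, so a second source would inflate it. Here c-Jun is the shared profile, and mitochondria add to it as young cells or Gq/11 do above. A real change in mitochondrial acetylation could be dismissed as nuclear carryover.

Revise the control first. HepG2 mitochondria carry both c-Jun and Jun-D, so swapping one for the other won't help. Use an antibody to total histone H3, retain the dye front, and transfer to a 0.2 µm membrane. Include nuclear lanes to prove detection works, and require H3 to be absent or barely visible in both treated and control mitochondria.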